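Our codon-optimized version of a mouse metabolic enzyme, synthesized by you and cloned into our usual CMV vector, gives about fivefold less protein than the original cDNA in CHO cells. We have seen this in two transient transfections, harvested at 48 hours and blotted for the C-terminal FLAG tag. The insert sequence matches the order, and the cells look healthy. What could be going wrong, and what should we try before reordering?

My best bet is that the new construct initiates translation poorly. Optimization doesn't guarantee higher expression, and a mouse cDNA already suits CHO cells well. Compare the two complete plasmids from promoter to polyadenylation signal, looking for a lost Kozak sequence, an upstream start codon introduced in cloning, missing UTR sequence or a GC-rich hairpin near the start. Restoring the original leader and first 30 to 50 codons by PCR is a cheap fix.

Next comes the DNA itself, especially if both transfections used one prep. Make fresh, endotoxin-free preps of both plasmids side by side, check concentration and supercoiling on a gel, and get whole-plasmid sequencing, since a correct insert doesn't rule out a damaged backbone.

Third, recoding may have introduced cryptic splice sites, a premature polyadenylation signal or a destabilizing element. Those would need a few targeted synonymous changes. Less likely, altered translation speed is producing misfolded protein that is degraded or lost in your lysis pellet.

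One experiment should separate these. Transfect the fresh preps in triplicate, using about 2 µg per well of a six-well plate with 10% GFP plasmid as a control, and harvest RNA and protein at 48 hours. Run qPCR on a transcribed region shared by both constructs, with DNase treatment and no-RT controls, and run RT-PCR across the whole insert. Blot both cleared lysate and cells lysed directly in SDS buffer.

If expression recovers, it was the prep. Low mRNA points to processing or stability, and a short RT-PCR product is worth sequencing for a splice junction. Normal mRNA with little protein suggests translation or folding; protein in the total lysate only, or recovery after four to six hours of 10 µM MG132, favors folding.

If it remains unclear, swap halves between the two genes to locate the problem, and send us the maps and results so we can review the design before you reorder. Meanwhile, the original cDNA is a perfectly good construct to use.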